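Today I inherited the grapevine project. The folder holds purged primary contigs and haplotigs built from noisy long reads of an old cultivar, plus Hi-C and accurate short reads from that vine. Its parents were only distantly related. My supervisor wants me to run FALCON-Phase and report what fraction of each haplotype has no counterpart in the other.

I am being asked to count sequence that does not align, yet default placement keeps only the aligned span of each haplotig. Unique ends would disappear during mincing, possibly tens of megabases of them, and I would underestimate the answer.

So I will take a Merqury baseline first, then edit the coordinate-to-placement script to report zero as each placed haplotig's start and its full length as the end. Its location on the primary will still come from the alignment. Before mapping Hi-C reads, I will compare minced and input totals, allowing for unplaced haplotigs. If the unedited version loses little, I can use that.

After phasing, I need Merqury on both phases combined. Growth in missing k-mers at half the homozygous depth would tell me that heterozygous sequence had gone.

For the actual fraction, I will align unzip-style haplotigs to the phased primary, since pseudohaplotypes borrow primary sequence and would fake agreement. I should also tell my supervisor that this edit is lightly tested, and that a retained end could still be misplaced or misphased.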